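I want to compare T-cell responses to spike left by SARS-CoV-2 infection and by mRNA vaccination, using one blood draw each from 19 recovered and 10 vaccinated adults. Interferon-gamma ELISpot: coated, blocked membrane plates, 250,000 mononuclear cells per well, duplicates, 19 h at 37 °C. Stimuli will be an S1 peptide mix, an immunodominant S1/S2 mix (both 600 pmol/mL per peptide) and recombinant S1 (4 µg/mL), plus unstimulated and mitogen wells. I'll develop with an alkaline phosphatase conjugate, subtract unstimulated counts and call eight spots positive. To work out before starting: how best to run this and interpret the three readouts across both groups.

The peptide dose is about 1 µg/mL each for 15-mers, and the cell number and incubation are conventional. Any DMSO in the stocks could suppress responses as it approaches 1%, but at roughly 0.1 to 0.2%, matched in unstimulated wells, it should not matter.

Recombinant S1 can carry endotoxin, which activates monocytes and can induce bystander interferon-gamma that unstimulated wells would miss. A low-endotoxin, mammalian-expressed preparation makes this unlikely to approach eight spots, and pre-pandemic cells can confirm that.

Pooled human serum in the medium or block may contain anti-spike antibodies, altering uptake of intact S1 while barely affecting peptides. Washed cells and serum-free medium, also used for blocking, remove that concern.

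The assay can therefore run as planned. Cells should be processed promptly and identically, with plates left undisturbed. Eight net spots equals 32 per million cells and is convincing when background is low and the mitogen works, although the counts themselves make the better group comparison. The S1 peptides report CD4 and CD8 responses to S1, the immunodominant mix samples selected epitopes across both subunits, including some potentially cross-reactive S2 epitopes, and the protein requires processing and mainly reports CD4 responses. Both groups should respond to peptides, with protein counts probably lower, so a peptide-positive, protein-negative donor is still a responder. Groups should be compared separately for each stimulus, without summing overlapping readouts, and with time since infection or vaccination considered, because one draw cannot separate initial strength from waning.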